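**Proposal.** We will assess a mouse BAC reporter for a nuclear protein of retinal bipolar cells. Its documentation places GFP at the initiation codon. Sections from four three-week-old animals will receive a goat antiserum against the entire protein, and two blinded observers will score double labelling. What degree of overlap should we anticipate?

**Review.** The proposed confirmation may draw on the very material it is checking, in which case errors pass through both measurements. Rival tree-building methods can agree on the wrong bacterial genus for this reason, when they inherit one faulty sequence alignment.

If GFP retains a native fragment that your antiserum binds, expect nearly every green cell to stain, however unfaithful the line. An accurate reporter would give that result too, so high overlap could conceal ectopic expression.

Documentation cannot exclude such a fusion. Please sequence and translate the junction, and compare stain location with nontransgenic retina, watching for cytoplasmic signal. Test any fusion in cultured cells. If the antiserum detects it, validate by comparing an independent bipolar marker's overlap with GFP in transgenics and with native protein in age-matched nontransgenics.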